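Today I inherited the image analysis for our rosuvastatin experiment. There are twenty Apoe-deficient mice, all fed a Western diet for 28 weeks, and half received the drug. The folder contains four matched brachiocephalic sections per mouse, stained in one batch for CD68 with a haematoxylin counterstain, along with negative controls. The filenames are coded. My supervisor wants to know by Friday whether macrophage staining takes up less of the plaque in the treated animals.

With old plaques and a statin, I want to be sure the marker means the same thing in both groups. That would be doubtful with Mac-2, because galectin-3 marks a subset of macrophages that shrinks as lesions advance and expands under statin treatment. A fall in macrophages can then leave the stained area unchanged.

These slides were stained for CD68, though, which picks up macrophages whether or not they have galectin-3. I already have the broad measurement the question calls for, so the ordinary analysis will do, with no extra stain or correction.

I will outline each whole plaque, set one threshold against the negative controls and apply it to all the coded images. Then I will divide CD68-positive area by plaque area and average the four sections to get one value per mouse. After decoding, I will compare the groups and give the difference with its confidence interval, alongside absolute stained area and plaque size. Friday's figure will show macrophage content as percentage CD68-positive area.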